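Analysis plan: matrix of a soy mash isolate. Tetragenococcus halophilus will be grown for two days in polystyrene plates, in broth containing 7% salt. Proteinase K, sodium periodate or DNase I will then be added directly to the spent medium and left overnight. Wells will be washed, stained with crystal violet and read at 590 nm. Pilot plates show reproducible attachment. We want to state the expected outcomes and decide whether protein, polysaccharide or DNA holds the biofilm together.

A hasty analysis would score every treatment as percent removal and discard darker wells as errors. Absorbance is roughly retained biomass multiplied by dye bound per unit biomass. Protease and periodate can both raise it, possibly by loosening cells that remain attached and take up more dye. We will therefore allow for increases with either reagent. DNase may be the only one to lower staining, since DNA can be the scaffold at two days and salty spent medium need not stop the enzyme. Evidence for this pattern is thin, and many biofilms are dispersed by protease or periodate, so we will establish it for this isolate.

1. We will extract matrix from density-matched biofilm and planktonic cells with cation exchange resin and compare fluorescence near 280 nm excitation and 370 nm emission. Similar intensities would hint at ordinary surface protein, making DNA worth considering as the scaffold.

2. We will run a time course and stain spare wells when treatment starts. If biofilm is still accumulating, overnight exposure tests development as well as removal.

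3. Each reagent will have cell-free blanks and a control containing its complete buffer, including any SDS, which can bind crystal violet.

4. We will photograph wells before dissolving the dye, looking for wider coverage.

5. We will calculate R = (treated absorbance − its blank) / (buffer control absorbance − its blank) and use two-sided tests.

An R below one will support a role for the target in retaining or building biomass. An R near one will remain inconclusive until the reagent is shown to work in this medium. An R above one will establish neither growth nor absence of the target, and will prompt attached cell counts. More stain with equal or fewer cells will point to altered dye binding, while more cells will point to growth or better retention during washing.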